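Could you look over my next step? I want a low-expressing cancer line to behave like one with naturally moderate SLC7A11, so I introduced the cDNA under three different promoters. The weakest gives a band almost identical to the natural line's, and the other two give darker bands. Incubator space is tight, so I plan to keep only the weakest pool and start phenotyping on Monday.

Keep all three until you have measured cystine uptake. Even modest amounts of introduced SLC7A11 tend to transport less than the same amount of native protein, probably through competition for its trafficking partner, SLC3A2. One of your darker pools may well be the better mimic.

Assay radiolabelled cystine uptake in unstressed pools, parent and natural line together, within the linear range and with an erastin control. Divide background-corrected counts per cell by the parent's value, then choose the pool closest to the natural line. The gap's size is not established, so you cannot calculate it from your blot.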